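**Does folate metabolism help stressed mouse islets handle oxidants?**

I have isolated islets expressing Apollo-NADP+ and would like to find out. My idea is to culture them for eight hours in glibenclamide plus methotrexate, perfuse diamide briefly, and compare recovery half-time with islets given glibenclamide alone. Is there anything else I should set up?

**Best answer:** Co-treating and comparing half-times could give you a false negative. In embryonic zebrafish beta cells stressed for eight hours, final-hour methotrexate lowers the NADPH/NADP+ recovery plateau without detectably altering half-time, and continuous exposure erases that drop.

Mouse islets may differ, so check. Stress every group for the full eight hours and run vehicle, methotrexate throughout, and methotrexate from hour seven side by side. Measure end-of-washout anisotropy minus baseline as well as half-time, without forcing the fit back to baseline. If only late addition lowers the plateau, adopt that schedule.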